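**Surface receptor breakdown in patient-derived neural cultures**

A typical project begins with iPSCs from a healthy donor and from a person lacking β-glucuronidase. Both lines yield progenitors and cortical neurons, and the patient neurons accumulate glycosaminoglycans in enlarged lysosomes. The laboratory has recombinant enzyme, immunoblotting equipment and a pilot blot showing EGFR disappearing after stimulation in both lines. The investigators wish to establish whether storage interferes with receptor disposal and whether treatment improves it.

The choice of receptor and cell stage largely determines the answer. A receptor must be internalized, sorted and delivered before it is digested, and these steps vary among cargoes. Diseased neurons can dispose of EGFR normally while retaining the coxsackievirus and adenovirus receptor (CAR), whose entry requires lipid rafts, actin and dynamin. Enzyme can restore CAR clearance, and progenitors may show no defect at all. The pilot could thus miss both disease and rescue.

1. Prepare healthy, patient and enzyme-treated patient neurons, allotting separate wells to each receptor. Add progenitors to examine stage dependence.
2. Apply EGF for EGFR, or recombinant canine adenovirus type 2 fiber knob for CAR, at 200 ng/mL for 15 minutes at 4°C.
3. Start uptake with ligand-free medium at 37°C.
4. Lyse at 0, 0.5, 4 and 24 hours for EGFR, and at 0, 0.5 and 2 hours for CAR. These are progenitor conditions, so tune dose and timing until healthy neurons show unmistakable loss, roughly half for CAR.
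5. Immunoblot and compute percent remaining as 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline). For each receptor, compare patient with healthy cells and treated with untreated cells.
6. Co-stain each receptor with LAMP1 to check lysosomal arrival, beginning around 30 minutes. Consider surface labeling and a lysosomal inhibitor control, since a persistent band could reflect either failed entry or failed digestion.
7. Blot LC3-II as a separate readout. It can rise with disease and normalize with enzyme.

When one receptor persists and the other disappears, describe the defect as a cargo-selective endolysosomal one. A return toward healthy values with enzyme indicates rescue.

The evidence base is narrow, and entry route remains an unproven explanation. Additional patient lines, isogenic controls and other raft receptors will show how far a result extends. EGFR alone is adequate when the claim concerns only EGFR.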